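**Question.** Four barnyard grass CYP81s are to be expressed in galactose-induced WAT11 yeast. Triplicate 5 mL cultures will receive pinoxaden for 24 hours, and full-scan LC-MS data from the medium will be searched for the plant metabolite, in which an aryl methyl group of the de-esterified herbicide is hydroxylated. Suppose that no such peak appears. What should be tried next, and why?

**Model answer.** The design uses a late sample to look for an early product. The amount of an intermediate reflects its removal as well as its formation, so it can be undetectable even while material passes steadily through it.

Here the intermediate is a benzylic alcohol. It interconverts with the aldehyde, but oxidation to the acid is effectively irreversible, so yeast reductases need not preserve it. Reading its absence as inactivity would undercount the active enzymes.

With pinoxaden and CYP81s, the acid is in fact the expected product at 24 hours, probably through further oxidation by the P450 or the host. The first move is therefore to search the existing files for m/z 347.160, along with the aldehyde at 331.165. Even a small acid peak supports the initial hydroxylation, provided that it exceeds an empty-vector control and is verified by fragmentation or a standard.

Enzymes that remain negative should be fed tralkoxydim to check that they work. Cells can oxidize an easy substrate and still miss activity toward another, so pinoxaden must also be tested in microsomes before any enzyme is declared inactive.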